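Staining for the marker O4 is meant to reveal which gene cocktails turn rat fat stromal cells into myelin-forming cells. However, the factor Sox10 alone induces O4 without full conversion, so incomplete cocktails score too well. A more selective protein, combined with branched shape, ranks them better.

Searching stool DNA for certain genes is meant to reveal bacteria that convert bile acids. In short bowel syndrome, several of those genes appear even when the products are nearly absent, probably because other bacteria carry similar genes. The capacity is greatly overcalled.

Both methods accept a shared trait as proof of identity, and so find too much of their target.

**Exercise**

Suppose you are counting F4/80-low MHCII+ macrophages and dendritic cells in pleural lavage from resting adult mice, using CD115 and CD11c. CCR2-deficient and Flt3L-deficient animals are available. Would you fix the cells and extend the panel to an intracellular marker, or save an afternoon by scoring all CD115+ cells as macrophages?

**Solution**

CD115 corresponds to O4 or the widespread genes, and any dendritic cells bearing it correspond to the false positives. Suspect too many macrophages and too few dendritic cells.

Extend the panel. In the resting peritoneum, CD115+ CD11c+ cells mix macrophages with apparent dendritic cells, and intracellular RELMα separates them where CD64 and CD206 fail. The pleura needs its own validation. Stain the surface cold, fix, permeabilise and add anti-RELMα, with a fluorescence-minus-one control. If the split transfers, RELMα+ double-positive cells should depend on CCR2, as monocytes do, and RELMα− ones on Flt3L, as dendritic cells do. Test this in the deficient animals before counting the positives as macrophages and the negatives as dendritic cells.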